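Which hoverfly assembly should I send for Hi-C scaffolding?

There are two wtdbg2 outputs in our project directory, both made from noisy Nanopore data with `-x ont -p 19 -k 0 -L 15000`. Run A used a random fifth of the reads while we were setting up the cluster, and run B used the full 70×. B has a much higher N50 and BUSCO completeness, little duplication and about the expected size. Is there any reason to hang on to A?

Go with B, and polish and purge it as usual before scaffolding. Discarding a weaker assembly can be costly when it searched for overlaps differently, as when one run uses uncompressed k-mers and another collapses homopolymers. Such a pair can recover distinct genes and joins, which justifies checking gene identities and trying a merge.

Your runs used identical seeding, and every read available to A was also available to B. A is simply the same procedure starved of coverage, so ranking them by their summary statistics is appropriate.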